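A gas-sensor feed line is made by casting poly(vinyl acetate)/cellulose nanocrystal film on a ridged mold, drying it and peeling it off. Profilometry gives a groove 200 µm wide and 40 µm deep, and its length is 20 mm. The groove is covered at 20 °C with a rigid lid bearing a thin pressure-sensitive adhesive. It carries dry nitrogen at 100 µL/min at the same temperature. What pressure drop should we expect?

A profilometer records the groove before closure, so its reading gives the channel height only if closure leaves the walls unchanged. When this composite is soaked and thermally bonded, it softens and loses half or more of its depth unless first heat-pressed on its mold. Here, both sealing and operation are dry and at room temperature. The film stays stiff, so the measured depth applies and no pressing is needed.

In slow laminar flow, pressure balances viscous shear. Between plates separated by h, this gives a parabolic velocity profile with a mean of h²ΔP/(12μL), where μ is viscosity and L is length. Multiplying by the area wh, for width w, gives the flow Q = wh³ΔP/(12μL). The side walls reduce this by approximately the factor 1 − 0.63h/w, so

ΔP ≈ 12μLQ/[wh³(1 − 0.63h/w)].

Substitute μ = 1.8 × 10⁻⁵ Pa·s, L = 0.020 m, Q = 1.67 × 10⁻⁹ m³/s, w = 2 × 10⁻⁴ m and h = 4 × 10⁻⁵ m. The result is about 0.64 kPa. That is under 1% of atmospheric pressure, so treating the gas as incompressible is reasonable.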